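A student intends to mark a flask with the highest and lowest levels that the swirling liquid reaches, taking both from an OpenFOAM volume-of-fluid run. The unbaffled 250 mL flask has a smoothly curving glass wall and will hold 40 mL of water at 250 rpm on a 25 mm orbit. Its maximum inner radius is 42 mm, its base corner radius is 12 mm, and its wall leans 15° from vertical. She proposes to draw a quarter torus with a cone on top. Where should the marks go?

**1. What would marks taken from that drawing get wrong?**

They would sit too low. The quarter torus ends vertically while the cone leans inward, leaving a kink. In OpenFOAM, with this flask, fill and shaking, the kink lowers the liquid's crest and tail, by about 15 mm at the worst point, and adds a false shoulder to the outline. The liquid's overall position still looks right, so the error is easily missed.

**2. How should she draw the wall?**

She should make the junction tangent, which removes the shoulder and most of the height error. With maximum radius R, corner radius r and cone angle α, continue the base arc through 90° + α. Start the cone at height r(1 + sin α) and radius R − r(1 − cos α). Here that means a 105° arc ending at height 15.1 mm and radius 41.6 mm.

**3. Can she then use the heights?**

Yes, allowing for a small tail mismatch and possibly a few millimetres at the crest. She should take both marks from the tangent model.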